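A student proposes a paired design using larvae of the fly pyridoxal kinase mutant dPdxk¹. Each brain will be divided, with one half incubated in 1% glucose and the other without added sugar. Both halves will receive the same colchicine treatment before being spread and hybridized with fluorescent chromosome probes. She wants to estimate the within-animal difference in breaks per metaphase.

Question 1. Does pairing ensure that both halves are equally arrested?

It does not, because pairing controls for the animal while glucose changes the response to colchicine. Intact mutant brains lose their spindles without added sugar, but in glucose about two fifths of mitotic cells retain them. She should check her divided tissue by looking for anaphases and immunostaining parallel halves from both conditions for tubulin.

Question 2. Which supplement should she use if spindles remain?

She should give both halves 1.7 mM tyrosine throughout incubation. It roughly halves the fraction with spindles, so some will persist. Pyridoxal phosphate at 1 mM improves arrest about as much, but strongly suppresses sugar-induced breakage and would shrink the difference she wants to estimate. It belongs in a rescue control.

Question 3. What must she confirm before adopting the change?

Tyrosine does not detectably alter breakage in glucose-treated mutants, but limited evidence leaves room for a modest shift. She should score pairs with and without it, and adopt it if arrest improves while breakage stays similar.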